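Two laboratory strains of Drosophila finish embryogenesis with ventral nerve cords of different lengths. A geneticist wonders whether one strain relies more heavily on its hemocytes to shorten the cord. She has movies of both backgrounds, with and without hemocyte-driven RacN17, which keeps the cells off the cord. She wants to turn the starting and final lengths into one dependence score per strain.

Start with fractional shortening, S = (initial length − final length)/initial length. Let controls shorten by C, and let H be the shortening lost when hemocytes are absent. The desired score is H/C.

RacN17 leaves hemocytes alive in the head, where they keep depositing collagen IV. The gut herniates, the cord deforms, and condensation suffers an extra loss, D. Thus S(trapped) = C − H − D, which gives

1 − S(trapped)/C = H/C + D/C.

Her movies therefore overstate dependence by D/C. This term need not match between strains, so it cannot be assumed to cancel. Evidence for its positive sign is limited, and no correction factor exists.

Eliminating the cells removes the source of D, leaving

1 − S(depleted)/C = H/C.

She should introduce a serpent allele that prevents hemocyte formation into each background, confirm absence everywhere, including the head, at stages 13–14 and later, and film mutants beside age-matched siblings. Herniated or kinked embryos should be counted and analyzed separately. Comparing the new scores with the RacN17 scores checks the bias. H includes every hemocyte function, including corpse clearance.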